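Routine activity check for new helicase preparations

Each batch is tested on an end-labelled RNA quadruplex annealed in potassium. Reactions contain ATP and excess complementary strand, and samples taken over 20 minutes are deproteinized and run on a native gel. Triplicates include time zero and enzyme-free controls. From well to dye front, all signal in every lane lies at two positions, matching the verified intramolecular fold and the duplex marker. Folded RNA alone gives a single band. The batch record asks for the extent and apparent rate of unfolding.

Duplex formation misleads when the RNA also forms an intermolecular quadruplex, since that species can supply product while the intramolecular form stays folded. Here, the starting RNA is a single intramolecular species, and no slower material appears at any time. The duplex therefore has one source, and the usual product calculation is right.

1. Box the intramolecular band (M) and the duplex band (D) in each lane, and subtract local background. Use an unsaturated exposure so that signal is proportional to the amount of RNA.
2. Calculate d = D/(D + M). These two bands account for the whole lane, so the ratio corrects for loading without leaving out any RNA.
3. Plot d against time for reactions with and without helicase. The complementary strand can capture RNA that opens spontaneously, and the control shows how much this contributes.
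4. Calculate the extent of unfolding as [d(t) − d(0)]/[1 − d(0)]. This allows for duplex already present in the first sample. With only two species, it equals the fractional loss of the intramolecular form.
5. Check across the triplicates that d rises further with enzyme than without it. Only a reproducible difference supports activity in the preparation.
6. Fit each rising curve to d(t) = p − A·exp(−kt), where p is the plateau and A is the amplitude. Inspect the residuals, because a single rate is useful only if the curve describes the data.
7. Enter the extent at 20 minutes and the mean k, with their spread, the starting folded fraction and the control values. Call k an apparent rate, because RNA that refolds before capture goes uncounted.

No further analysis is needed for this substrate. When the lab adopts a different RNA, look over the full lanes again, since the tendency to form intermolecular quadruplexes depends on sequence.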